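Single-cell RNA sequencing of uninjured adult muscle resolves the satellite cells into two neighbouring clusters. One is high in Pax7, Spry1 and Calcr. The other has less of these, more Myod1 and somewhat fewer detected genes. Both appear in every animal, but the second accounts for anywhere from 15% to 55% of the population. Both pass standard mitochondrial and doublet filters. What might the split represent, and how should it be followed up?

The split most likely reflects activation during tissue dissociation. Satellite cells begin losing quiescence transcripts such as Pax7, Spry1 and Calcr and raising Myod1 within the time of a standard digest, partly because digestion activates the stress kinases p38 and JNK. A fraction ranging from 15% to 55% in uninjured animals fits variable handling better than a stable subpopulation, and mitochondrial and doublet filters would not catch it.

Start with the existing data. Score both clusters for immediate early and heat shock genes, including Fos, Jun, Egr1, Atf3 and Hspa1a, and plot the second cluster's share against digestion time, processing order and batch. Downsample to equal counts as well, since shallower capture could exaggerate the split. Regressing out stress genes will not settle it, because the response extends beyond them.

A real primed state is the next possibility. Activation from unnoticed damage is less likely, but Mki67, Myog and inflammatory macrophages in the same samples would point to it.

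The decisive test is RNAscope for Pax7, Calcr and Myod1, alongside Pax7 and MyoD immunostaining, in immediately frozen or fixed muscle. A real population should appear there at a comparable frequency, and would then merit functional testing. If it is absent, annotate the cluster as dissociation-associated, and next time use nuclei from snap-frozen muscle or a tightly timed digest containing a transcription inhibitor such as actinomycin D. If the cells must stay functional, digest for about 40 minutes, moving released cells to ice halfway, and inhibit p38 and JNK from harvest through sorting (10 µM SB202190 plus 2.5 µM SP600125). Protection is partial and Fos is still induced, so check for higher Pax7 and Calcr and lower Myod1 against a DMSO control.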